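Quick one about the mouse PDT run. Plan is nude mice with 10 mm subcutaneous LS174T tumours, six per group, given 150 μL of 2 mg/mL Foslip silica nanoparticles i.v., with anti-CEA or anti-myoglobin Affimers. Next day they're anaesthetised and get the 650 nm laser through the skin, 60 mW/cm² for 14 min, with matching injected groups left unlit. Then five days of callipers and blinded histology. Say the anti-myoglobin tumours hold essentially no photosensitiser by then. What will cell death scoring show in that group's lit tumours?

Let's put up what photodynamic killing needs: photosensitiser, light and oxygen in the same place. We're delivering 60 mW/cm² for 840 seconds, or about 50 J/cm², which is a real treatment dose. But with essentially no mTHPC in these tumours, we have almost nothing to turn that light into singlet oxygen.

Could the laser kill by heating? We'd need to hold the tissue well into the forties Celsius for this exposure to do much. Red light at this irradiance on unpigmented skin should give roughly a few degrees of warming at most, and anaesthetised mice tend to run cool. Silica adds no meaningful absorption, so thermal injury is unlikely.

Could drug still in the blood damage the tumour vessels? mTHPC can do that, but we'd need an appreciable amount passing through the tumour during illumination. Silica particles are generally cleared largely into the liver and spleen by the next day, and substantial blood levels would sit poorly with our premise of an essentially empty tumour.

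Then we have the death that is there anyway. LS174T grows quickly, and tumours starting at 10 mm and growing for five more days commonly outrun their blood supply and develop necrotic centres. That could be a sizeable part of a section, so we shouldn't expect a score of zero. It will occur in the matching unlit tumours too, though, which makes them the right baseline, provided we score comparable planes through each tumour.

So we expect the lit anti-myoglobin tumours to show background cell death, about the same as their unlit counterparts. We should see mostly viable tumour with patchy or central spontaneous necrosis, no added zone of killing extending from the illuminated surface, and continued growth on the callipers.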